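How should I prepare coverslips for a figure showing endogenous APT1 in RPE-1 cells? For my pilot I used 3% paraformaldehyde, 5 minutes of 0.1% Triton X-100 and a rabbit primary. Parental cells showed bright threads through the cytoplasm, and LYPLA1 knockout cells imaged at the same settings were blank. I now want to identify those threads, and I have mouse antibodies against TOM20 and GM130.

Keep your current preparation. The time to change it is when APT1 shows up on a blot but gives no specific staining, probably because its epitope is masked. In that case, permeabilization can be replaced with 30 minutes in 5% SDS in Tris-EDTA at pH 9.0 and 5 minutes at 95°C. Labs report mixed outcomes with that treatment, so it needs its own depletion check.

Your threads, however, disappear in the knockout. Your antibody already reaches endogenous APT1 after Triton, and harsh retrieval would needlessly risk losing cells and soluble protein. Proceed as usual:

1. Seed parental and knockout cells on glass, with spare coverslips for single-antibody controls.
2. Fix in 3% paraformaldehyde, keeping the time and temperature of your pilot.
3. Rinse three times in PBS. If you quenched in the pilot, do so again, typically with 50 mM ammonium chloride for 10 minutes, and rinse.
4. Permeabilize for 5 minutes in 0.1% Triton X-100 and wash it out.
5. Block as before, for example with 0.5% BSA in PBS.
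6. Add rabbit anti-APT1 at your established dilution and incubation time. Pair it with TOM20 on one set and GM130 on another, since both marker antibodies are from mouse. Wash three times.
7. Add cross-adsorbed secondaries with well-separated fluorophores for 30 minutes at room temperature. Wash three times and mount.
8. Acquire the channels sequentially, using identical settings for both genotypes. Check the single-antibody controls for bleed-through, and confirm that the knockout remains blank.
9. Measure overlap with each marker across independent cultures, and include the knockout in the figure.

The threads will probably follow TOM20, as endogenous APT1 is mainly mitochondrial. Little overlap with GM130 would be no cause for concern, because the familiar Golgi pattern seems to depend on a fluorescent protein tag. For independent support, blot gradient-purified mitochondria for APT1.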